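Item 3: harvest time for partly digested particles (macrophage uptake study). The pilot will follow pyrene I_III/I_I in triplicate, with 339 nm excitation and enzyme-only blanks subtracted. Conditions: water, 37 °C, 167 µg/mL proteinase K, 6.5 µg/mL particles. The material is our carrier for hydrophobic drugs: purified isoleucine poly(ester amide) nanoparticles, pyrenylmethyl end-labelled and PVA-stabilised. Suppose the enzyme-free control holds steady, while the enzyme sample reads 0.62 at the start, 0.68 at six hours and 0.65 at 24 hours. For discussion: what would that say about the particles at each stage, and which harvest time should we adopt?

The pyrene starts on polymer chain ends, presumably mostly within the particles. A higher I_III/I_I conventionally means less polar surroundings, so the readings invite a story in which the particles become more hydrophobic by six hours and then open to water by 24. That story requires the emitting pyrene to remain in the particles.

Hydrolysis, however, can release it as pyrenemethanol or short labelled fragments. These could stay in the remaining cores, dissolve in water, aggregate, associate with PVA or bind to proteinase K. The enzyme outweighs the particles about 26-fold, making it a plausible destination for a hydrophobic label. Binding to protein could raise the ratio even as the particles disappear, and the later fall could reflect further cleavage of the fragments or autolysis of the enzyme. The cuvette reports all these populations together, weighted by brightness.

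The controls do not separate them. A steady enzyme-free sample argues against spontaneous leakage and photobleaching, but contains no digestion products. The enzyme-only blank removes the protein's own signal, but contains no pyrene to bind. Triplicates can establish that shifts of 0.03 to 0.06 are reproducible without locating their source.

Thus 0.62 describes the label's starting environment, 0.68 suggests a less polar average environment, and 0.65 a partial return. Either later value is compatible with nearly intact particles or with very few particles. Harvesting at the peak risks giving the macrophages mainly enzyme and labelled fragments, whose uptake could be mistaken for particle uptake.

Neither time should be adopted from these readings. The pilot should instead measure the material that would actually be harvested. At zero, two, six and 24 hours, stop digestion in aliquots large enough for analysis, pellet and wash the particles, and measure polymer recovery and chain length by size-exclusion chromatography against the enzyme-free control. Adopt the earliest time showing clear polymer loss or shortening with enough particles left to dose. If little remains at two hours, sample earlier, and if nothing has changed by 24, extend the digestion.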